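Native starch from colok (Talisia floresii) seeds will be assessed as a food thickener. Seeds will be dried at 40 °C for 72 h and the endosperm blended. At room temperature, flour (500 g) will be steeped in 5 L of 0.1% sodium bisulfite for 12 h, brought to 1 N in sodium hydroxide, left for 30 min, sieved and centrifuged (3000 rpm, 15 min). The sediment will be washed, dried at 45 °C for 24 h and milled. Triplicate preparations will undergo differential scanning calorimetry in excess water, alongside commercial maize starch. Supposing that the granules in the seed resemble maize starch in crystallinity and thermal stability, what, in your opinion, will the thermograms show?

The step that worries me is bringing the slurry to 1 N sodium hydroxide. Alkaline extraction can pit or crack granules, which alone would only modestly shift the endotherm and lower its enthalpy. However, that describes the usual protein-removing steeps of roughly 0.05 to 0.1 N. Yours is 4% hydroxide, several times the roughly 0.2 to 0.3 N at which maize starch gelatinizes at room temperature.

At that strength, starch hydroxyl groups ionize, the chains repel each other, and the granules swell and lose their crystallinity within minutes. The bisulfite and seed protein would consume little of the five moles of alkali, and only coarse particles might shelter some granules for 30 minutes. Expect a viscous paste that sieves and sediments poorly. Washing and drying will not restore native structure.

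I therefore expect little or no gelatinization endotherm in all three colok preparations, perhaps with a weak, broad transition at roughly 45 to 65 °C from retrograded starch. Commercial maize should give its normal peak near 70 °C, at roughly 10 to 14 J/g. That contrast would reflect the extraction. To measure native starch, omit the alkali or reduce it to about 0.05 N, and check for Maltese crosses under polarized light before calorimetry.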